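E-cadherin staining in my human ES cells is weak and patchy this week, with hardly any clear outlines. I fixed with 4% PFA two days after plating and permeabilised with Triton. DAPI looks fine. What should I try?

I would suspect the Triton first, since it can weaken membrane E-cadherin staining. Try these on parallel wells:

1. Fix in fresh 4% PFA for ten minutes. Omit Triton if your antibody recognises the extracellular domain, or otherwise use 0.1% for five minutes. Methanol at −20°C for ten minutes is a good alternative fixative.
2. Stain denser colonies on day three or four, as junctions can be immature after single-cell plating. If you use ROCK inhibitor, remove it after 24 hours, since continued exposure can loosen junctions and erase the outlines even in undifferentiated cells. Wash with PBS containing calcium and magnesium before fixing.
3. Use fresh antibody aliquots, incubating the primary overnight at 4°C, with MCF-7 or previously good cells as a control. A weak control implicates the reagents or protocol.

Co-stain for OCT4 in a permeabilised well. If the same patches lack both markers, they are differentiating, so pick compact colonies or thaw afresh.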